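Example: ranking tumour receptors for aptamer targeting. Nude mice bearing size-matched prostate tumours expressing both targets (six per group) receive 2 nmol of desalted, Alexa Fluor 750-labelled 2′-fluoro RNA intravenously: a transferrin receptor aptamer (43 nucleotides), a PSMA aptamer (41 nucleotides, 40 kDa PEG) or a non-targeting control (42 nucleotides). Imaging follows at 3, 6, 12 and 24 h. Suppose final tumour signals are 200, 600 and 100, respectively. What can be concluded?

I notice that the RNAs are nearly equal in length, but only the PSMA aptamer carries 40 kDa PEG. An unconjugated RNA of roughly 14 kDa is filtered rapidly by the kidneys, with a circulating half-life on the order of minutes to tens of minutes. That PEG typically extends it to many hours, giving far greater tumour exposure and favouring passive retention through leaky vessels.

Is that enough to matter? It needs to explain only a threefold lead over the transferrin receptor aptamer and a sixfold lead over the control, while exposure could differ by roughly tenfold or more. Even a non-binding PEGylated RNA might reach 600, helped by label still in the tumour's blood. Earlier images would reveal the different kinetics but wouldn't isolate binding.

I therefore can't rank the receptors, or conclude that the PSMA signal is specific. The transferrin receptor aptamer's twofold advantage over its similarly sized control is consistent with modest targeting, while the PEGylated construct simply leaves the most label at 24 hours. I would repeat with all three RNAs identically PEGylated, or all unconjugated, measure blood fluorescence, and confirm specificity with PSMA-negative tumours or excess unlabelled competitor.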